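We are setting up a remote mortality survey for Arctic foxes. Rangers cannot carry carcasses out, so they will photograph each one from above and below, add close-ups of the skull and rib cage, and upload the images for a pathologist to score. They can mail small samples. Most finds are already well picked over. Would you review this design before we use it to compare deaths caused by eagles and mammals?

Make the inside of the mouth your first close-up. Birds can eat away the killing wounds within hours, but a fox that bit an attacking eagle may still hold its feathers. Your current views would miss them.

Before turning the body, rangers should photograph the jaw position, open the mouth and photograph the teeth, cheeks, tongue and throat. They should remove feathers with clean forceps and mail them dry, packed separately from loose ones nearby. Expert or DNA identification is needed because prey and scavengers also supply feathers.

Next, have them swab wound margins, skin the head, neck and shoulders, and photograph the inner surface of the skin. Keep the bone views, but tell the scorer that eagles may leave skulls unpierced and cut ribs when feeding. Even tooth-marked ribs identify only a feeder.

Score talon holes with hemorrhage as eagle predation, eagle feathers in the mouth with no sign of another killer as probable, and feeding traces alone as undetermined. Featherless mouths rule nothing out. This scoring is unvalidated, so photograph tracks and struggle marks as a check, and tally probable cases separately.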